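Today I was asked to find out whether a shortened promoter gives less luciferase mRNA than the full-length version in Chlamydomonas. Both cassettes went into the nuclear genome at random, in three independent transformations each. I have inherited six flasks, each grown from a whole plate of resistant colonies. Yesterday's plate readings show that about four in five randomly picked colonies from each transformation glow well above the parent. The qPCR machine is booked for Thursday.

Would pooling hide anything? It can when expressers are scarce, probably because their transcript gets diluted toward background. I would then screen equal numbers and extract from the brightest few. But about 80% express for both promoters, so these flasks will do as they are.

I'll prepare DNase-treated RNA from all six, calculate 2^(−ΔΔCq) against a reference gene and the full-length promoter, and state the fractions expressing. Experience with pools varies between labs, so I'll make the usual checks that amplification clears parental and no-reverse-transcriptase controls and follows luminescence.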